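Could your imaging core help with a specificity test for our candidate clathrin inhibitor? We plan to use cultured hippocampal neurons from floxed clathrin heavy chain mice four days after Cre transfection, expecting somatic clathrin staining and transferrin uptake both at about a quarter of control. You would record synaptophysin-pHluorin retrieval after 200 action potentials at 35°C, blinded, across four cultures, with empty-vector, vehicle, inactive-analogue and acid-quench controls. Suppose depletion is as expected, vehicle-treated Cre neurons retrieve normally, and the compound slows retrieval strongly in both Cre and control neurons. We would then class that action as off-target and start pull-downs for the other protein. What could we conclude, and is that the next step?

Somatic staining and transferrin uptake at a quarter of control describe a partial depletion, measured in the cell body. The rule that a drug still active without its target must act elsewhere comes from null backgrounds, where nothing remains to inhibit. Four days after Cre, the gene may be gone, but protein made beforehand persists. Clathrin delivered to boutons may also turn over more slowly than the somatic pool, so terminals could retain considerably more than a quarter.

Transferrin uptake cannot close that gap. It shows that clathrin has become limiting for receptor uptake in the soma, whereas a bouton concentrating and reusing its clathrin might have enough to handle 200 action potentials. Normal retrieval in vehicle-treated Cre neurons therefore has two readings. Retrieval at 35°C may be independent of clathrin, which is biologically plausible, and the compound would then be acting elsewhere. Alternatively, residual clathrin may sustain retrieval, and a perfectly specific inhibitor would slow it in both groups by blocking that remainder. Both readings predict the proposed result.

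The controls address other risks. Acid quenching separates slow internalisation from slow reacidification, the empty vector covers transfection, and blinding across four cultures limits bias and culture effects. The inactive analogue argues against general chemical toxicity, but it could have lost binding to either target. None shows that the terminals lack functional clathrin.

The result would thus establish that the compound slows retrieval, with its target unresolved, and pull-downs could spend months pursuing a protein that need not exist. The next step is to repeat the comparison after longer depletion, measuring clathrin in the pHluorin-positive boutons themselves. If bouton clathrin approaches background, vehicle-treated neurons still retrieve, and the compound slows them as strongly as before, an off-target action is well supported and pull-downs should begin. If depletion itself slows retrieval and the compound adds little, the evidence favours clathrin. If the neurons deteriorate before their boutons are depleted, the action should remain unclassified and the pull-downs should wait.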